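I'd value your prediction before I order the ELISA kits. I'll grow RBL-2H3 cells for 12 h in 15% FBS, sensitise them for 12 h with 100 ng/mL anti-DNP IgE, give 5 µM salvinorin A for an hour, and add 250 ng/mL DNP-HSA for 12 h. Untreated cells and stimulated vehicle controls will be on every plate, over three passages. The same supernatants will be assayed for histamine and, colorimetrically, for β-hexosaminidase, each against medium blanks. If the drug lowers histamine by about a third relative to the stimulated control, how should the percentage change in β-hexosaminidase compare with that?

Histamine and β-hexosaminidase are both stored in RBL-2H3 granules and leave together after IgE cross-linking, so they should track each other unless something else contributes substantially to one measurement.

The colorimetric assay responds to any enzyme that cleaves its substrate, and FBS contains β-hexosaminidase of its own. At 15% serum, even a well with no degranulation could give appreciable colour, with phenol red adding to it. Left uncorrected, a background equal to the cellular signal would turn a 33% fall into about 17%. Your medium blanks remove this constant contribution, provided they contain the same serum and go through the same incubation and substrate reaction. The remaining cost is some precision, so keep the absorbances within the linear range.

The long collection period is the other consideration. Most degranulation occurs within the first hour, while twelve hours allows basal secretion and leakage to accumulate, and serum amine oxidase may degrade some histamine. A similar fractional loss of histamine in both groups cancels in the ratio. Basal release matters only to the extent that it makes up different shares of the two signals. For illustration, if it were 20% of stimulated histamine and 35% of stimulated enzyme, a 33% histamine fall would correspond to about 27% for the enzyme. That is a modest difference, and your untreated wells will let you correct for it.

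I would expect blank-corrected β-hexosaminidase to fall by about a third as well, roughly 25–40%, and perhaps slightly less than histamine. There is no particular reason for salvinorin A to separate the release of two cargoes from the same granules. Calculate the change against the stimulated control as planned, and also after subtracting untreated release, where agreement should be closest. I see no reason here to hold off ordering the kits.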